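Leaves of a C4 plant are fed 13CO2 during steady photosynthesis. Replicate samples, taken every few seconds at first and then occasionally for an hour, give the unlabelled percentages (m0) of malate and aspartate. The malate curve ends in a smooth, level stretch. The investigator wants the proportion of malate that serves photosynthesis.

**1. What does 100 minus final malate m0 provide?**

It provides an upper bound, because even clean plateaus can include slowly labelled, non-photosynthetic malate.

**2. How should the active percentage be estimated?**

Regress malate m0 (%) on aspartate m0 (%) across individual 0–20 s samples, then take 100 minus the intercept. Aspartate, being nearly all active, tracks the fast pool, assuming both label at similar rates.

**3. How different are the estimates?**

The plateau can give over twice as much, or nearly the same. Evidence is mixed, so compare both in your own samples.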